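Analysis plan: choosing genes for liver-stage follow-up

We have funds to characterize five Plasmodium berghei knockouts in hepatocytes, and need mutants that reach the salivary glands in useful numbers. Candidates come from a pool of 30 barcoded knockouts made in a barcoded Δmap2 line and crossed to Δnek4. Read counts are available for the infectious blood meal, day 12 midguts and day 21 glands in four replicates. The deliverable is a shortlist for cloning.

Shortlisting will wait until the female donor is checked, because Δmap2 may impair development after fertilization and distort gland rankings. For every replicate and stage, we will divide background reads by background plus target reads. Neutral inheritance predicts 50%. Blood alone cannot validate the line, since Δmap2 holds that value there yet tends to drop and fluctuate in oocysts and sporozoites. If mosquito shares are lower or more scattered than blood shares, candidates will be labeled provisional and rescreened in Δhap2. Support for that donor is thin, so we will first pilot it through to glands.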